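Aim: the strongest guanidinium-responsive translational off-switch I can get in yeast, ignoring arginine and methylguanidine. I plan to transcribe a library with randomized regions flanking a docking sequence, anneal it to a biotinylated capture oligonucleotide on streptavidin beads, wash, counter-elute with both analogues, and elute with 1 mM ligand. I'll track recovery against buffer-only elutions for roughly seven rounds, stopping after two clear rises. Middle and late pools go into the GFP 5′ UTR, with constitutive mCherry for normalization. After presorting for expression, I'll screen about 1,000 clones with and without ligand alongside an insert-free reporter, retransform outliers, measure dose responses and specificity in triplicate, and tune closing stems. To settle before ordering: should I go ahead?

The first place to lose a good sequence is on the beads. A binder is recovered only if guanidinium favours a fold that releases the capture oligonucleotide, so some tight binders will stay behind. That suits your aim, since ligand-dependent folding is what you need. Weakly annealed RNA will also leak off, but the washes and buffer-only comparisons address that. At 1 mM, guanidinium is far too dilute to act as a denaturant and adds little ionic strength to an ordinary selection buffer.

Counter-elution will discard RNAs that also accept methylguanidine, possibly including strong binders, but that is the price of the specificity you want. Natural guanidine riboswitches show that RNA can recognize this small cation and reject arginine, so the target is plausible.

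The larger loss comes on moving into yeast, where there is no capture strand and the RNA has new neighbours and less free magnesium. Many binders will not impede ribosome scanning, while others will silence GFP constitutively through stable structure or upstream start codons. Presorting removes the silent inserts, and carrying both middle and late pools preserves diversity that further selection might erase. A thousand clones could miss a rare switch, but that is a reasonable first screen of enriched pools.

Finally, GFP could fall for reasons unrelated to binding. Guanidinium enters yeast and inhibits Hsp104 at low millimolar concentrations, so uptake is less worrying than physiological side effects. Those should largely appear in mCherry or the insert-free reporter, and retransformation separates insert effects from host mutations. Your cellular specificity tests then provide a second check on the counter-selection.

I would go ahead as planned. I am fairly confident that the design would distinguish a real off-switch from these artefacts, though less sure that the first hits will be strong. The main remaining risk is modest repression, which your stem tuning is well placed to improve.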